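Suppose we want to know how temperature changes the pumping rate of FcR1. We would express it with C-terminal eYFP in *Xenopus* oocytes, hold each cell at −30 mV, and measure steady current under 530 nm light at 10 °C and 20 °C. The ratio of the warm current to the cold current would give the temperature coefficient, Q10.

Photocurrent is I = Nqr, for N surface pumps moving charge q at cycling rate r. Taking a ratio cancels N, but only usefully if both currents exceed noise. Direct eYFP attachment pushes I toward zero, presumably by lowering N or r, and unmodified FcR1 yields a few nanoamperes at most. Inserting the Kir2.1 trafficking signal before eYFP restores I, especially with an N-terminal targeting leader. Therefore, compare untagged, directly tagged and Kir2.1-containing versions sharing that leader in one batch, and calculate Q10 from one that responds clearly at both temperatures.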